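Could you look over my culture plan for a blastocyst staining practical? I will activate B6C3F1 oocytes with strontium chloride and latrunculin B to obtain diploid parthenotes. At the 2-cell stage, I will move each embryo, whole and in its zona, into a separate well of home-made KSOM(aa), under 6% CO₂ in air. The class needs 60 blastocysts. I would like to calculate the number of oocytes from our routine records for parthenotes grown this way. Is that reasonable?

Yes, it is. Home-made KSOM(aa) gives erratic blastocyst formation when a parthenote's two blastomeres are separated and grown singly, and records from intact embryos then greatly overstate the yield. At the 2-cell stage you are only moving whole embryos into wells. Intact parthenotes form blastocysts well in this medium, and your records describe the very kind of embryo you will be growing.

I would plan it as follows.

1. From your records, take the fraction of oocytes that activate and cleave, the fraction of those that become blastocysts, and the fraction of blastocysts that come through fixation and handling.
2. Multiply the three fractions, divide 60 by the product, and round up. That is the number of oocytes to collect.
3. Activate, plate and incubate as you normally do, so that the recorded rates still apply.
4. Count the blastocysts and fix them ahead of the class.

There is no need to buy another medium or run a comparison for this practical. Go ahead with your KSOM(aa) and your usual calculation.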